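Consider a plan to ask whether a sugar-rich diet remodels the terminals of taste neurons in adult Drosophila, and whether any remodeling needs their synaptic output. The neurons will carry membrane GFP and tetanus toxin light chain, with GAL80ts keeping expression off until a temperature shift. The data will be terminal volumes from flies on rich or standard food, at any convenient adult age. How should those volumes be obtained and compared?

The usual approach is to induce at 30°C and divide each treated volume by the same genotype's untreated mean, but this can hide injury. In fly olfactory receptor neurons, the toxin can damage axons even when restricted to adults. For taste neurons, that is a possibility to test.

To see what is needed, let B be healthy baseline volume and G the fold change caused by diet. Controls give B and B × G, so their ratio is G.

Now let S be the fold change in healthy, silenced neurons, which is what we want. Suppose injury leaves a fraction F of baseline volume and alters the fold change by a factor D. Toxin flies then give B × F and B × F × S × D. Their ratio is S × D.

F has canceled, so even severe shrinkage is invisible. D remains, and no arithmetic on that ratio separates it from S. The experiment itself must therefore show that the axons are healthy and silent.

1. Rear active-toxin and inactive-toxin flies together at 17°C, so that their baselines are comparable.
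2. Pilot a mild induction. The olfactory recipe holds adults at 17°C for eight days, then at 27.5°C for about four days of treatment. It rests on anecdotes from one driver that older, cooler flies suffer less, and it may not transfer.
3. Record downstream responses to taste stimulation, and choose the mildest induction that blocks them. Otherwise, the ratio does not describe silenced cells.
4. Score axon integrity and raw volume blind, which exposes what the ratio discards.
5. If both genotypes show damage, suspect heat, overexpression or background. If only the active toxin does, try older or cooler conditions and repeat step 3.

If damage vanishes only when transmission resumes, cross-check with another silencer. Read the ratio as S only when the axons are intact and output is blocked.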